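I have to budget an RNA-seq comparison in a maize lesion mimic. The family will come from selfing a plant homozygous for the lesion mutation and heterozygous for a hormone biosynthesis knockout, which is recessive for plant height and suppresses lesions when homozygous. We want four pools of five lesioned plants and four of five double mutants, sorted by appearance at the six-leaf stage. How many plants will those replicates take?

Both the numbers and the labels depend on heterozygotes, whose phenotype I know only for a different trait. One working copy can be ample for one process and inadequate for another, especially if the second needs a signal to reach a critical level.

Should the hormone limit lesions in that way, my "double mutant" pools, if picked for clean leaves without regard to height, would be about two thirds heterozygotes. That would dilute the effects of the full knockout, and more replicates wouldn't repair it. Lesioned plants would also be three times scarcer than expected.

I can't assume this for maize, but Arabidopsis shows that it's possible. There, normally recessive sid2 suppresses atips1 lesions with just one copy, probably through a threshold, and selfing gives three clean plants per lesioned one.

So I'll first grow genotyped heterozygotes beside single mutants under the intended conditions. Until that establishes dominance, I'll budget for a lesioned fraction of 0.25. About 120 established plants should supply 20 lesioned ones, and give the same assurance of 20 double homozygotes. I'll add seed for germination losses and genotype every plant before pooling.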